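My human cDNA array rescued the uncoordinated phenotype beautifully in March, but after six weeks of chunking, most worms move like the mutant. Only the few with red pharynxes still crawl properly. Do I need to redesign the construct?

No, your construct is working, since the red worms are still rescued. Extrachromosomal arrays pass to only some progeny, and chunking without selection has let worms that lost yours take over.

Pick five to ten red, well-moving L4s to a fresh plate, and repeat each generation. Freeze a stock soon from a plate rich in carriers. For assays, their non-red siblings make an ideal mutant control.

If the picking becomes a nuisance, or you need large uniform populations, integrate the array with UV or irradiation and outcross four to six times. A single-copy insertion by CRISPR or MosSCI is better if you want expression nearer native levels, though you'd need to confirm that the lower dose still rescues.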